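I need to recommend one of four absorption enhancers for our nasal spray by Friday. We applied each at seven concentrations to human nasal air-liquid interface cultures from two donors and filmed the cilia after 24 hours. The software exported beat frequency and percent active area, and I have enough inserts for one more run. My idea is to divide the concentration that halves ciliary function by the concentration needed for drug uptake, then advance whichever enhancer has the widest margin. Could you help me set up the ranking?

The usual route is to keep every video with enough active area, fit the curves and rank the margins. That can promote your harshest enhancer. Area and frequency are calculated from the same pixel fluctuations, and both can look substantial in mostly dead tissue. Those points flatten the curve and inflate the margin.

Spend your remaining run establishing which filmed inserts survive.

1. Collect basolateral medium for lactate dehydrogenase (LDH), film, wash, measure transepithelial resistance and run resazurin on each insert. Fix representative ones for histology.
2. Calculate viability as 100 × (sample − blank)/(vehicle − blank), matching vehicle by donor and run.
3. Call an insert destroyed when low viability is backed by high LDH, barrier collapse or cell loss in sections. Begin at 50%, check against pilot histology, and lock the cutoff before ranking. Resistance or LDH alone is insufficient, since leaky tissue can recover. Mild stress can also raise resazurin signal, so read the assays together.
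4. Remove destroyed inserts from both fits, however convincing their videos. Give them separate plot symbols and list them by concentration as cytotoxic. This step matters most for your ranking.
5. Keep low areas from survivors, because they show ciliary impairment. Fit frequency only where area exceeds the noise floor and you can see beating. Mark the rest as not quantifiable.
6. If too few concentrations remain, give the highest no-effect and lowest effect concentrations, and compare all four candidates on that basis.
7. Plot both readouts against viability, and watch the videos behind any rebound. Repeat the fits and ranking with cutoffs of 30% and 70%, then with nothing excluded. No cutoff is validated, so disclose any change of winner.

Finally, set each margin beside the concentrations that affect resistance and LDH. An enhancer that damages the epithelium before it slows the cilia should get no credit for an unchanged frequency.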